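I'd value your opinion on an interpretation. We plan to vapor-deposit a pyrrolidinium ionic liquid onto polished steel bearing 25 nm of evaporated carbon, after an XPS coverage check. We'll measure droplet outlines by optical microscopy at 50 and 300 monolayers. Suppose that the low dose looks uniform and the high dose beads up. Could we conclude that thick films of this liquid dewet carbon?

Not from those observations alone, because nothing checks the deposited layer once it is wet. Adding liquid can relocate material that was secure when dry. Rinsing printed gene-delivery spots, for instance, can increase contamination of their neighbours, possibly by carrying vector or cells across.

Your movable material is the carbon. If it withdraws, the beads could be sitting on steel, and you would be describing the wrong interface. They could equally be real droplets above a wetting layer on intact carbon.

Imidazolium liquids open 20 nm carbon on indium tin oxide by around 200 monolayers, and one does so by 100, so coverage beforehand is no guarantee. Your liquid and support may behave differently. Add 100, 150 and 200 monolayers, with bare steel alongside, and inspect the gaps by SEM. Check suspect patches by AFM for steps near 25 nm. An absent iron signal in XPS won't settle it, since liquid can mask the support. Interpret beading only at doses that leave the carbon continuous.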